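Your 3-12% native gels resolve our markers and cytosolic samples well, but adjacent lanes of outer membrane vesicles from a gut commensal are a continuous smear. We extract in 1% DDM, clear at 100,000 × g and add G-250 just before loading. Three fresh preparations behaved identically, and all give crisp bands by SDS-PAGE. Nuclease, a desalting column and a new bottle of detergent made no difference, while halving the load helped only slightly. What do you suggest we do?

I'd wash the extract by ultrafiltration first. The likeliest cause is excess lipid, including LPS, in mixed micelles that survive clearing and desalting.

Before adding dye, dilute about tenfold in cold native sample buffer with 0.5% DDM and reconcentrate to the original volume on a 100 kDa filter (tighter ones concentrate DDM). Optionally repeat with 0.1% DDM. The benefit may vary by species, so compare equal protein loads after zero, one and two washes, and use the fewest that work. Check for protein in the filtrate and for new subcomplexes.

If smearing persists, extract 20 µg portions at 1 mg/mL in 1%, 2% and 4% DDM, each with and without 5 mM EDTA to break the cation bridges between LPS molecules. Omit magnesium, incubate for 30 minutes at room temperature and clear as usual. Scale G-250 to about a quarter of the detergent concentration, since too little dye also causes smearing. Include 1% LDAO and 2% octyl glucoside, as DDM often disperses outer membranes poorly, though these may split weaker complexes.

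If that fails, remove the lipid by binding the extract to an anion exchanger, washing extensively in 0.03% DDM, eluting with a salt gradient and desalting. A glycerol or sucrose gradient containing detergent is gentler.

Blot for one outer membrane protein, or run a smeared lane into a second SDS dimension. Discrete spots mean the complexes are resolving beneath the background, whereas horizontal streaks mean the extract still needs work. If nothing helps, suspect capsular polysaccharide and float the vesicles through an iodixanol gradient before extracting.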